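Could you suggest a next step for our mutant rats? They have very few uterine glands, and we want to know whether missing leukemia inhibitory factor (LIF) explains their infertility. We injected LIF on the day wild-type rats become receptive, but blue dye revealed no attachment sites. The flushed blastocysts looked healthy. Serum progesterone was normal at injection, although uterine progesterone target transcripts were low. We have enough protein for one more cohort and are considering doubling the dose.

Check the timing before raising the dose. LIF needs a primed uterus, and a weak progesterone response can postpone priming. Profile progesterone targets on successive days, inject when they approach receptive control levels, and score attachment the next day alongside vehicle-treated mutants. If the targets never recover, waiting is unlikely to help. Should embryos attach but decidualization remain poor, induce diapause in both genotypes by ovariectomy and daily progesterone, then reactivate with estradiol plus LIF to test longer priming. This approach rests on one mouse line, so establish the rat schedule yourself.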